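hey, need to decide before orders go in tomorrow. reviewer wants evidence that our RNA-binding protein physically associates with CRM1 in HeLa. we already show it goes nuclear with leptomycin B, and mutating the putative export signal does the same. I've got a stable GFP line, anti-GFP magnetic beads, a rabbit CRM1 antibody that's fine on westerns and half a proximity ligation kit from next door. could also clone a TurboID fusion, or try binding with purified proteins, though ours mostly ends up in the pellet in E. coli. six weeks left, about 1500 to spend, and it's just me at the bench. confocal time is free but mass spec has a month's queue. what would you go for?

I'd do the GFP co-IP with added RanQ69L-GTP, comparing wild type with your export signal mutant. CRM1 binds most cargoes weakly without RanGTP, so a plain co-IP could easily come back blank. Tomorrow, order purified RanQ69L, GTP and, if you're low, leptomycin B. If the protein is pricey or slow to ship, it expresses well in E. coli.

Use one 15 cm dish per condition, lysed in 20 mM HEPES pH 7.5, 100 mM potassium acetate, 5 mM magnesium acetate and 0.1 to 0.2% NP-40 with protease inhibitors. Add about 2 µM GTP-loaded Ran, bind for an hour in the cold, wash three times quickly and blot for CRM1. Check whether the Ran comes loaded; otherwise incubate it with GTP and EDTA, then add excess magnesium.

Run GFP alone, wild type with and without Ran, and the mutant with Ran (transient transfection is fine). Add leptomycin B and RNase conditions to the repeats. Binding that needs both Ran and the export signal should satisfy the reviewer.

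If there's nothing by week two, wash your bead-bound protein in high salt and add purified CRM1 plus Ran, which sidesteps your solubility problem. Proximity ligation is the next fallback, provided you have a mouse anti-GFP and the CRM1 antibody works in immunofluorescence. Skip TurboID, which costs weeks and only shows proximity.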